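More engulfing cups ought to mean more engulfed fluid, or so a microscopist would think. But gadolinium multiplies these cups in intact Hydra without detectably adding dye-filled vesicles. Perhaps cups abort, or perhaps the vesicles acidify too little to light the dye.

Whatever the explanation, a tally of beginnings cannot be trusted as a tally of completed products.

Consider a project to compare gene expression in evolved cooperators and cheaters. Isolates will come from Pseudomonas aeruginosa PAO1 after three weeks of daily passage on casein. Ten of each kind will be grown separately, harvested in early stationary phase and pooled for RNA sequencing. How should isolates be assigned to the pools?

Assignment requires a verdict on a sequence of events, and judging by its opening would admit isolates that never finish. Clearing of skim milk by the protease LasB is the counterpart of the cup. The finished product is usable food, which also takes a secreted aminopeptidase. Here, unlike in Hydra, the gap is understood: rpoS mutants cut casein but exploit others' aminopeptidase. At up to a quarter of the population, they could make loss of RpoS look like an expression signature of cooperation.

Admit no isolate to the cooperator pool on its halo alone. Also require growth on adenosine, which tests LasR, and on ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, where rpoS mutants generally fail. Score the latter at 24 hours and 37°C beside known controls. Before extracting RNA, confirm that the cooperators thrive alone on casein, and that the cheaters struggle alone but gain when rare among producers.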